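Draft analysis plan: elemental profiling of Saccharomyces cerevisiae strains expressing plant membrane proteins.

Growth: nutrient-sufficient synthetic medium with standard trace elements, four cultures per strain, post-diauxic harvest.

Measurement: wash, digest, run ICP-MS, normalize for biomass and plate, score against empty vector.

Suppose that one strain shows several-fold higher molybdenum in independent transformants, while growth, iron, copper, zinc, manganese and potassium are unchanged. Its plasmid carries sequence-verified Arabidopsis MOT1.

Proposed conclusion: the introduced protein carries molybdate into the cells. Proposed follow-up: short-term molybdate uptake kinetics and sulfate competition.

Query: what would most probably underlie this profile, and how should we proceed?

A rise in one element can reflect transport, altered physiology or a measurement artifact. Slower growth or faulty biomass normalization would tend to shift several elements together, yet growth and the other five elements are unchanged. That also argues against a generally leaky membrane or a broad disturbance of metal handling. Independent transformants make a chance host mutation or isolated contamination unlikely, and the empty vector comparison and plate normalization cover shared medium and instrument effects.

An indirect route deserves consideration, since molybdate resembles sulfate and can enter through sulfate permeases. A foreign protein that provoked sulfur starvation might induce them. However, the medium is nutrient sufficient, growth is normal, and the controls are harvested at the same post-diauxic stage. Surface binding is also a poor explanation for a selective, several-fold increase in washed cells.

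The identity of the insert then weighs heavily. Arabidopsis MOT1 is a high-affinity molybdate transporter related to the sulfate transporter family, and standard trace elements supply molybdate. Saccharomyces cerevisiae lacks the usual molybdenum cofactor machinery, so increased cofactor demand is an unlikely cause. Uncertainty about which membrane MOT1 occupies in plants does not prevent some of it from reaching the yeast surface, and the proposed conclusion concerns only yeast.

The most probable explanation, with high confidence, is the proposed one: MOT1 itself carries molybdate into the cells. The follow-up should proceed as planned, with short-term uptake kinetics and sulfate competition scored against empty vector. The expected outcome is saturable, high-affinity uptake that is relatively insensitive to sulfate.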